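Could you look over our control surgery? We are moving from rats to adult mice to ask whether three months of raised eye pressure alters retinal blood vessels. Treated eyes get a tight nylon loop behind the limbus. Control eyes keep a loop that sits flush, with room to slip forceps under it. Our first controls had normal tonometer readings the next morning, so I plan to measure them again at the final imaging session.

A flush loop with normal early readings looks harmless, but in rats it can cause sustained hypertension within three to five weeks, even after eye growth ends. Whether mice respond similarly needs checking. Tie pilot shams very loosely, photograph the visible gaps above the conjunctiva, follow them for at least five weeks, and copy those that stay normotensive. Then measure all animals weekly, awake, at a fixed hour. Set your acceptance rule first, such as at least 80% of sham readings below 20 mmHg, checking that cutoff against your mouse baselines.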